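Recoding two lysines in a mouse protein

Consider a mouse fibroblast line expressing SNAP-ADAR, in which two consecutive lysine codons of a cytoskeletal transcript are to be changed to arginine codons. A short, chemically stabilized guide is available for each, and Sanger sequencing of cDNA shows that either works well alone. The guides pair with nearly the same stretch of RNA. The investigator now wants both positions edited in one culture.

Declaring these guides incompatible would confuse chemical stability with lasting occupancy. Such guides appear to edit and then leave, freeing the sequence for their neighbor. Staggered delivery or a new dual-site guide may therefore add work for no gain.

Begin by putting both existing guides in one transfection mix, each at its validated dose. A reasonable start is 2 pmol each in 150 µL for 50,000 cells in a 96-well plate well. In parallel, pair each guide with a non-overlapping, enzyme-recruiting guide at the same total dose. Sequester leftover guides with complementary DNA before reverse transcription, and calculate each site's yield from peak heights as G/(A+G).

If the yields match, keep the mixture. Only a loss specific to the overlapping pair justifies staggering or redesign. If any partner lowers a guide's usual yield, suspect limiting enzyme or delivery and titrate the dose.

The evidence is narrow and brief binding is inferred, so these controls matter in a new line. Long encoded guides, much tighter-binding chemistries and endogenous ADAR may behave differently.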